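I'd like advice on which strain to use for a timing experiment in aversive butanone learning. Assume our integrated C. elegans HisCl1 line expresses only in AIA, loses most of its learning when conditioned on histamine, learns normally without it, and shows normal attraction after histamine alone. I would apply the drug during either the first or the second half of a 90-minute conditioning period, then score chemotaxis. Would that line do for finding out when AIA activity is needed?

Use your AIA-specific line. Restricted drivers mislead when animals keep learning on histamine and someone takes that as grounds to dismiss the neuron. That is when a broad gcy-28d line with AIA knockdown earns its extra work. Your line already gives a histamine-dependent defect with the proper controls, and its narrow expression makes the timing results easier to assign.

Condition without food in 1 mM butanone. Give 10 mM histamine for the first 45 minutes, the last 45, the entire period, or not at all. Pair each schedule with a no-odor group, and wash and transfer every group at the midpoint so that handling is equal. Follow reversals in spare animals to estimate how quickly silencing begins and wears off, since this sets the sharpness of your windows.

Finally, wash, test on histamine-free plates, and subtract each trained chemotaxis index from its no-odor partner. If one half reproduces the full defect, subdivide that half next. If both impair learning, or only continuous treatment does, work with the whole conditioning period.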